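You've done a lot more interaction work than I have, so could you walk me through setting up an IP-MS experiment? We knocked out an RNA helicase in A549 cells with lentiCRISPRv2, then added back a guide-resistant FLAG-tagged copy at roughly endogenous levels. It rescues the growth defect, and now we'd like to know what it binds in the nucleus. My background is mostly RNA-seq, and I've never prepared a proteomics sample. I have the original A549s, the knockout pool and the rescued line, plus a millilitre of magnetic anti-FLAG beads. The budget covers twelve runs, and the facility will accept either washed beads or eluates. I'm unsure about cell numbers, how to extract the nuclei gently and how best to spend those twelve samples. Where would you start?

Start with the control, because standard lentiCRISPRv2 integrates a nuclear, FLAG-tagged Cas9. Your beads will probably capture it too, and against parental cells, anything bound to it would look like a helicase partner. Check your map and blot all three lines for FLAG, looking near 160 to 170 kDa.

I'd spend the twelve runs on four independent replicates of three conditions: the knockout pool, rescued cells, and rescued cells with RNase. All get FLAG beads. The knockout controls for Cas9 if its levels match the rescue's, while RNase shows which partners depend on RNA. If that distinction doesn't matter, nuclease-treat everything and compare just control and rescue, saving four runs for follow-up. The knockout's slow growth may shift the background, so rescuing it with untagged helicase makes a better control if you have time. If your Cas9 lacks FLAG, use parental cells, which grow like the rescue.

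Start with two or three 15 cm dishes per sample, roughly 40 million cells. Swell them for 15 minutes on ice in 10 mM HEPES pH 7.9, 10 mM KCl and 1.5 mM MgCl2. Add NP-40 to 0.1%, mix briefly, check for released nuclei with trypan blue and spin at 500 g for five minutes. Dounce if many cells remain intact.

Extract the nuclei for 30 minutes at 4°C in about 500 µL of 20 mM HEPES, 300 mM NaCl, 1.5 mM MgCl2, 0.2% NP-40 and 10% glycerol, using EDTA-free protease inhibitors throughout. Dilute to 150 mM salt, clear at 16,000 g and equalise protein amounts. Grow double for the rescue and split each extract, giving one half RNase A at 100 µg/mL and the other RNase inhibitor, which the control gets too. Spin again after digestion, since some RNA-binding proteins precipitate.

Bind to 30 µL of bead slurry for two hours at 4°C. Wash three times in 150 mM salt buffer, then three times without detergent, which interferes with MS, changing tubes at the last wash. Submit washed beads, agreeing the final buffer with the facility. FLAG peptide elution is cleaner if background proves high, but recovers less.

Pilot it first, blotting cytoplasm, extract, pellet, unbound and bound fractions. Use a helicase antibody if it runs near Cas9. If the helicase stays in the pellet, try 420 mM salt, or Benzonase, accepting that it also removes RNA bridges. For the real runs, process each replicate alongside its control, keep keratin out with gloves and clean tubes, and ask for label-free quantification, with Cas9 added to the search database. The enrichment analysis will feel familiar from RNA-seq.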